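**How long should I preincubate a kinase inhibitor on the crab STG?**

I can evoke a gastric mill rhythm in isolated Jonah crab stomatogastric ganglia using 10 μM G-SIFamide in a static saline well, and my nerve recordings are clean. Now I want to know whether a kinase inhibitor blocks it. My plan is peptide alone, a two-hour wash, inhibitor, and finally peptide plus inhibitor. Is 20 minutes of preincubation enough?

The detail that matters is your first 10 μM application. That dose in saline desensitizes gastric mill activation for hours, so even an inert compound could appear to block the second response. The peptide would still accelerate the pyloric rhythm, making the supposed block look convincingly selective. Don't count on a longer wash to help.

Randomize fresh ganglia to inhibitor or vehicle. Preincubation time depends on your compound, but keep it equal in both groups. Then give each ganglion 10 μM peptide once, for 15 minutes.

Skip the first minute and score four 200-second stretches for inferior cardiac bursts of at least one second, with pyloric pauses and coordinated gastric neuron activity. The dorsal gastric neuron can burst without the full rhythm, and it needn't alternate strictly with the lateral gastric neuron. Compare rhythmic fractions and long burst counts between groups, with ganglia as your replicates.

To see the carryover on your own rig, wash a few vehicle preparations afterward and dose them again. Leave those repeats out of the inhibitor comparison.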